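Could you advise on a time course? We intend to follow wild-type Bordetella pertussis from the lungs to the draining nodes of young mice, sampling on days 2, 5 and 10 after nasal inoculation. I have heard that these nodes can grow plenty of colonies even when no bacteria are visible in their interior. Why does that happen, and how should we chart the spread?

The mismatch is real on day 5 for at least some strains making active pertussis toxin. Most likely, bacteria on the capsule and adhering tissue go into the homogenizer with the node. It is also possible that thin sections miss a few interior bacteria that add colonies. Flow cytometry does not decide the matter, because the bacteria found with B cells might have attached during digestion.

At each of your time points, assign some nodes to plating and matched ones to sectioning. Do not assume that days 2 and 10 will resemble day 5. Label bacteria, B cells and T cells, image complete sections at several levels, and record bacteria in each lymphocyte zone, at the capsule and beyond it.

Let each day's plates set the imaging effort. Multiply colonies per node by the share of its volume you examined, and keep cutting if that predicts only a sighting or two.

Draw one curve for viable node-associated bacteria and separate curves for each compartment. Mark entry at the first sampled day with intact organisms in a lymphocyte zone.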